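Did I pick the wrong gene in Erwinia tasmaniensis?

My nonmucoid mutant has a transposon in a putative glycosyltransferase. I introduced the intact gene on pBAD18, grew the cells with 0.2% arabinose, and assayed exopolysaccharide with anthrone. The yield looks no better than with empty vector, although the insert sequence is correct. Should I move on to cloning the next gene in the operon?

A low polysaccharide reading can mean either too little glycosyltransferase or too much. Uninduced pBAD18 may already make enough, and 0.2% arabinose can suppress production until a working construct resembles empty vector.

Before cloning anything else, grow mutant and wild type, each with vector or gene, both without arabinose and at 0.2%. Add intermediate doses if possible. Use uninduced starters and glucose-free assay medium, because glucose suppresses the leak. Harvest at the same growth phase and normalize to cell density.

For each dose, percent rescue is 100 × (C − M)/(W − M), where C is mutant plus gene, M is mutant plus vector, and W is wild type plus vector.

Look at the uninduced cultures first, since repeatable rescue there establishes complementation. If inducing the gene also impairs wild-type yield or growth relative to vector, your original failure says nothing against it.

This behavior has little documentation, and some genes do need induction. If every dose fails, try one copy under its native promoter before moving on.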